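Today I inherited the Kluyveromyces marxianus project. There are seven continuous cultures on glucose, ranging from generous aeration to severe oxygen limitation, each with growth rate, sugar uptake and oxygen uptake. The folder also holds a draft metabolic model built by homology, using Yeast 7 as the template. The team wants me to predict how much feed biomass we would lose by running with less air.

I need both uptakes fixed, but the template worries me too. Yeast 7 overpredicts at high glucose-to-oxygen ratios through a loop involving r_1117, an unsupported mitochondrial aspartate transporter. It probably supplies energy without respiration. If our draft copied it, cutting the air could look misleadingly cheap.

I have no evidence yet that this model shares the fault, so I'll test it. Identifiers may have changed, which means searching by equation and sparing the real aspartate-glutamate exchanger. If the transporter is there, I'll maximize growth in all seven conditions with its original bounds and with (0, 0), then plot prediction minus measurement against the uptake ratio. Improvement mainly at high ratios would support keeping the block.

If an excess lingers there, I'll hold the worst case at optimal growth and minimize summed absolute flux. Outsized internal fluxes and exchanges will show me where to trace loops. I'll check their proteins' documented functions and close unsupported steps singly, rerunning everything.

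Maintenance tuning can't mend a faulty network, so it comes last, judged by slope and residuals.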